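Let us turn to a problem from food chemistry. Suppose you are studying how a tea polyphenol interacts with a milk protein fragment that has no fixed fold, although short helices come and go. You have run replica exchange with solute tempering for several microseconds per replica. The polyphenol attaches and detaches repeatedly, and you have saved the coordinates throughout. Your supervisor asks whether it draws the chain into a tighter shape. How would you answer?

Most of you would compare attached frames with detached frames. But detached frames can be roughly an ångström more expanded than the protein simulated alone, even after passing convergence checks, and that can be your whole signal. At full equilibrium in a large box the two should agree. One proposed reason they may not is that the ligand captures compact chains, leaving an extended, less well sampled remainder. This rests on limited evidence, and the size and direction may differ in your system.

So first, and most importantly, run the protein alone, with the same force field, box and temperature ladder, for a comparable time. Without this apo run, the ligand's effect is undetermined.

Second, in the unscaled replica, call a frame bound if any protein and ligand heavy atoms lie within about 6 Å.

Third, subtract mean radii of gyration: ΔRg = Rg(bound) − Rg(apo). Its uncertainty is the square root of the sum of the squared blocking errors. Anything within that is no detectable change. For the net effect at your simulated concentration, compare all frames with apo.

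Fourth, report unbound minus apo. If it rivals the bound–unbound gap, that gap is no evidence of compaction. Independent repeats will show whether the mismatch persists.

Fifth, bring in helicity, because compact helical states can grow while mean size stays put. For each six-residue window, let x be its RMSD from an ideal helix divided by 0.8 Å. Sum over windows to get Sα = Σ(1 − x⁸)/(1 − x¹²), and plot F = −RT ln P(Rg, Sα) for apo and bound.

Sixth, define a compact helical state, with the Sα threshold just above the main apo minimum and the Rg threshold around the compact basin. Compare its populations, with errors, and move both thresholds to see whether the conclusion holds. Remember that any shift is one force field's prediction until an experiment confirms it.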